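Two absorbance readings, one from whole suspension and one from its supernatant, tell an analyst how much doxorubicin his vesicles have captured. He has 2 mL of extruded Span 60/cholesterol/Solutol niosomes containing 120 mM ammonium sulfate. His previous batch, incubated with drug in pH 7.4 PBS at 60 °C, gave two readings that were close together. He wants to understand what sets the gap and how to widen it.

Load for about an hour at room temperature, in darkness, with 0.1 M Tris, pH 9.0, outside. The gap reflects drug that enters and stays. Entry favours the uncharged fraction, approximately 1/(1 + 10^(8.2 − pH)), which is 14% at pH 7.4 and 86% at pH 9. This probably explains why Tris roughly doubles entrapment. Staying depends partly on the gradient, which heat apparently dissipates. Since these membranes admit drug unheated, 60 °C brings a net loss. The mechanism is unproven, so check a heated aliquot, and use Tris-filled vesicles to measure uptake needing no gradient.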